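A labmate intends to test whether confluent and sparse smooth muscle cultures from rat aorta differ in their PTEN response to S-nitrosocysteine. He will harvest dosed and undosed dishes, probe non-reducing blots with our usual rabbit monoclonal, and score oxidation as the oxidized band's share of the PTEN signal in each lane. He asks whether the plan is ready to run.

Above all, he should blot each lysate with and without DTT. At least one monoclonal under-detects oxidized PTEN in this system, making that share misleadingly small.

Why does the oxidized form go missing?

That is unsettled: epitope masking and complexes that smear or transfer poorly are both possible. The protein is still present, since DTT restores the band. Ascorbate does not, pointing to a disulfide.

If his summed bands match the DTT signal throughout, his score stands. If they fall short and DTT restores the signal, he should report reduced-band loss against undosed cells, normalized to total protein.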